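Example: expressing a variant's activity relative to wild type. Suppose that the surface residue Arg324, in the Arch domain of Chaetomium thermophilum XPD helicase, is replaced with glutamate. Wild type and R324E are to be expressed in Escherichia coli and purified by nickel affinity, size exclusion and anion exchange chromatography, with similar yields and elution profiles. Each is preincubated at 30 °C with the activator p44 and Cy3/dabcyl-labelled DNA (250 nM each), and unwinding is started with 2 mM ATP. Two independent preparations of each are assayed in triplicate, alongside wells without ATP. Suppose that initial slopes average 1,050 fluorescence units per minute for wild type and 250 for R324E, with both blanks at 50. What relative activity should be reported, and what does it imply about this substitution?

The wells without ATP measure signal change unrelated to ATP-driven unwinding, so their slope is subtracted from both readings. This leaves 1,000 fluorescence units per minute for wild type and 200 for R324E. Dividing the uncorrected slopes would give about 24%, slightly overstating the variant's activity.

A charge reversal could destabilise the protein, in which case the loss would say little about Arg324 itself. To explain this result, however, about four fifths of the variant would have to be inactive, or most molecules substantially distorted. Damage on that scale would usually lower the soluble yield or alter chromatographic behaviour, and neither is seen. The residue is also on the surface, and 30 °C is mild for a protein from a thermophile. A local structural change remains possible, but general misfolding is unlikely.

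The relative activity to report is 200/1,000, or 20% of wild type, a fivefold reduction under these conditions. The substitution strongly impairs p44-stimulated unwinding without abolishing it, supporting a functional role for this part of the Arch domain surface. The assay does not identify whether DNA binding, ATP hydrolysis or their coupling to strand separation is affected.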